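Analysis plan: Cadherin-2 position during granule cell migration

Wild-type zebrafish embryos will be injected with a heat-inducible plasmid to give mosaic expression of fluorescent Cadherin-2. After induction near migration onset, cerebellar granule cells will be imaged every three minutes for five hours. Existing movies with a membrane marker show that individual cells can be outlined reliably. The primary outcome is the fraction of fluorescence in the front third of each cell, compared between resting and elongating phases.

The outcome will be measured with a reporter lacking EC2–EC4, in which mCherry replaces the tail beyond the charged residues next to the membrane. Both deletions are specified because surplus full-length protein can arrest migration, while a nonadhesive version retaining its tail resembles a dominant negative, which probably competes for catenins. Localization will instead depend on lateral association with endogenous Cadherin-2.

Because supporting evidence is limited, scoring will begin only after the brightest cells match unlabeled neighbors in departure, chain formation, speed and direction, and the reporter colocalizes and co-immunoprecipitates with differently tagged full-length cadherin.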